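One sugar chain on HIV's envelope protein can keep an antibody from reaching the receptor-binding site nearby. Cells rich in the protein then stain faintly and seem to make little, until they are tested with antibodies to other regions. The general point is that staining counts accessible sites, which may be far fewer than the molecules present.

Exercise

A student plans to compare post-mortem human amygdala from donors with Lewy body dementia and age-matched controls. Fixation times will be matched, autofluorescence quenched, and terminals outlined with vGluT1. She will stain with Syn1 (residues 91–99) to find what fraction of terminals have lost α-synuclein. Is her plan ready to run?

Solution

The amount is being read from one site, on a protein whose physical state differs between groups. Whichever group has more sites obstructed will seem poorer. Here the potential shield is aggregated α-synuclein itself, since Syn1 binds at the margin of the fibril core. This probably inflates apparent loss in seeded mice. In human disease it is a suspicion, but she risks counting occupied terminals as empty.

She should first add a C-terminal antibody validated on human tissue, recognising a region such as 130–140, and stain adjacent sections from every donor. Both antibodies should label similar fractions in controls. She should then report intensity loss and positive fraction for each, leading with intensity. Real depletion should lower both signals, although truncation can also remove C-terminal epitopes. Additional loss with Syn1 alone must be treated as possible masking.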